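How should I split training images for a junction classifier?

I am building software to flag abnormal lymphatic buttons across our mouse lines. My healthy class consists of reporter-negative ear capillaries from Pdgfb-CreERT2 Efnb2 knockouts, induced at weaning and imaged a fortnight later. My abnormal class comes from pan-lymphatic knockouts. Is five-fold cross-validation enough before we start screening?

Replace your healthy class first, because cross-validation cannot reveal a wrong definition of healthy. Those capillaries retain Efnb2, but they feed disrupted collectors, and that alone can disorder their buttons by your imaging date. Your classifier could learn to pass real defects.

Train on capillaries from tamoxifen-treated Cre-negative littermates, and split folds by mouse. Keep the reporter-negative mutant images as a separate set. Nobody knows what fraction of their junctions changes, so label them blind against control ranges for length, spacing and orientation. Check collectors in every line the screen flags.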